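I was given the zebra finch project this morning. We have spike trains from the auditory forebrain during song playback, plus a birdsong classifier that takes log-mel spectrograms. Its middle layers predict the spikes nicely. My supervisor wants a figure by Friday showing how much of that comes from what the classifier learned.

I need a version that has learned nothing. I could permute each weight matrix, but that leaves trained-size weights in arbitrary places, which might saturate units and erase details of the song. A network that had never been trained would usually keep most of those details. My figure would be counting damage as learning.

So I'll call the constructor with its default initialization for five seeds, keeping our preprocessing and loading nothing from the checkpoint, including normalization statistics.

How will I know those controls are healthy? I'll fit our regression, lags unchanged, to the classifier's own log-mel input. Their early layers should land near that score. If they're far below, I'll hunt for silent or saturated units.

The figure will show trained minus freshly initialized, next to whichever of log-mel and a cochleagram does better on validation songs. With spectrogram input, a small gain wouldn't surprise me.

The evidence behind this worry is limited and comes from monkeys. I'll run a permuted copy too and see whether the controls differ for finches.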